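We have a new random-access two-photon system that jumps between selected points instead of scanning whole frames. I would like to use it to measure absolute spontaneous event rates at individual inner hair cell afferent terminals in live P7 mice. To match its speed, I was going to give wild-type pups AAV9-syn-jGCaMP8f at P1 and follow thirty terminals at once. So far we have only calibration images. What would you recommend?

Change the labelling first. Breed NeuroD1-Cre mice with a Cre-dependent GCaMP6f line. Your scanner still needs enough photons from each terminal, and brief visits to a poorly filled ending provide very few. The injection you describe can cost roughly nine in ten of the events a transgenic would reveal, most likely through low expression. Faster sensor kinetics do not make up for that.

1. Expose the apex without breaching the cochlear duct, and choose pillar and modiolar targets from a reference image.
2. Scan small patches around them for five minutes or more, so that you can correct drift and interpolate across breathing artefacts.
3. Bin the samples to about video rate and calculate (F − F0)/F0 against baseline F0.
4. Count peaks that clear twice the trace's standard deviation and span over 200 ms at half height, then divide by the minutes recorded.

The role of expression is inferred and has not been demonstrated separately. If you later need jGCaMP8f's speed, benchmark it against these transgenics on your instrument, checking whether fainter targets seem quieter.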